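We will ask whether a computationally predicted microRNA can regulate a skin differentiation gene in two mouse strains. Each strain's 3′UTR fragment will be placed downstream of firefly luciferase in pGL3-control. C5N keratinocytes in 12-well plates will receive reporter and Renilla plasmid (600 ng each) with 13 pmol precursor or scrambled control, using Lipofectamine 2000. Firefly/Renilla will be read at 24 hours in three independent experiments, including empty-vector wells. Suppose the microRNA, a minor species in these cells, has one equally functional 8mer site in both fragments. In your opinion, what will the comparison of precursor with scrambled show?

An 8mer is the strongest canonical seed match, so a functional copy should let the loaded microRNA destabilise the firefly transcript and reduce its translation. Renilla corrects for transfection efficiency, and the empty vector reveals effects unrelated to the inserted UTR.

The comparison needs room for further repression, which could be lacking if the cells' own microRNA already occupied most reporter sites. That would take an abundant microRNA. Here it is a minor species, shared among its natural targets and facing plentiful SV40-driven reporter transcripts. The 13 pmol of precursor, roughly 13 nM in an assumed 1 mL of medium, should raise its level far above that background, so the scrambled wells provide a largely unrepressed baseline.

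The precursor should therefore lower firefly/Renilla relative to scrambled for both strains' reporters, while leaving the empty vector essentially unchanged. Expect a partial reduction, roughly 20–50% for a single site, and of similar size for the two strains.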